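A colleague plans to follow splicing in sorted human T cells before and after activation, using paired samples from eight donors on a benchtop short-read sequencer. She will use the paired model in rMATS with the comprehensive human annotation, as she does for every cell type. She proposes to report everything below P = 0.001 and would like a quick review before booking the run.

Add a second rMATS run, limited to isoforms expressed in resting or activated cells. Unexpressed isoforms create extra candidates and can yield both real and false hits at her cutoff, though T cells might escape lightly. She should match the runs by coordinates and inspect every defining junction in about 20 hits unique to the comprehensive annotation. Whether shared reads or misplaced boundaries are to blame, an unsupported structure should not be reported. If the extras are rare or well supported, I approve her plan. Otherwise she should use EventPointer BAM, which makes fewer false calls with surplus isoforms.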